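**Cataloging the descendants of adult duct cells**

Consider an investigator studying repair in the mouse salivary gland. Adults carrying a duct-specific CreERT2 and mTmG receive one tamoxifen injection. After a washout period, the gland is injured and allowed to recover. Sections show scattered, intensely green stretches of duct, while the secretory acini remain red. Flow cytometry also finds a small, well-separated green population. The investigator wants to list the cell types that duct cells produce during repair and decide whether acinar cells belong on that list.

Such images arise from two separate events. First, Cre must excise a stop cassette during the short time that tamoxifen is available. Then the switched cell and its descendants make fluorescent protein. Excision sets how many cells are marked, whereas expression sets how bright they look. With limited Cre activity, excision can differ more than tenfold between Rosa26 reporters. Vivid ducts are therefore compatible with acinar descendants whose founders never switched.

Before leaving a fate off the list, compare reporters directly. Mate driver heterozygotes with EYFP/mTmG animals, and give driver-positive littermates identical dosing, washout and injury. By flow cytometry, determine F, the number of switched cells divided by the number of live cells. Calculate F(EYFP)/F(mTmG) separately for several litters, as a single ratio may be unrepresentative. Where breeding permits, confirm it in animals with both alleles, resolving GFP and YFP by spectral cytometry or dedicated filters.

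Next, compare fates in thick confocal sections, looking carefully for isolated clusters. Amplify the dim EYFP with anti-GFP, using single-reporter glands because this antibody recognizes both proteins. For each reporter, divide labeled cells positive for an acinar marker by all labeled cells. Accept a newly seen fate only after confirming it with independent markers, checking that acini did not express the driver at induction, and excluding leak in injured mice given no tamoxifen.

Build the catalog with whichever reporter recombines more efficiently. R26R-EYFP is preferable to mTmG for embryonic Wnt2-CreERT2 tracing, but that preference rests on limited evidence and may not transfer to this gland. Differences should also narrow near saturation, and the ratios cannot serve as correction factors.

Even the better reporter misses cells, so the labeled fraction of acini is a minimum. With mTmG alone, the defensible conclusion is that acinar labeling was undetected and a duct contribution remains possible.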